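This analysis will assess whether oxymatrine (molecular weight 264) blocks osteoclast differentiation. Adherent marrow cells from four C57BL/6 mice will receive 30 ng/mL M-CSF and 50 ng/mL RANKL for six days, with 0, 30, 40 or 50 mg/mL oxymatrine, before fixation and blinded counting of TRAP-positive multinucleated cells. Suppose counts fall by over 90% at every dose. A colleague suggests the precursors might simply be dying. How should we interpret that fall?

Consider what a marrow precursor meets when the medium is changed. At a molecular weight of 264, doses of 30, 40 and 50 mg/mL are about 114, 152 and 189 mM. Unless compensated, they lift the medium from roughly 290 to 400–480 mOsm/kg. Within minutes the cell loses water and shrinks. Over hours it mounts a stress response and slows division, while any drug entering it accumulates far beyond the micromolar to low millimolar levels at which selective effects are plausible.

Some cells adapt to 400 mOsm/kg, but these primary precursors must also tolerate over 100 mM alkaloid for six days while multiplying enough to meet and fuse. Extensive death or arrest is likely, and because fusion depends on density, even partial loss could remove nearly all multinucleated cells. Dead cells wash away before staining, so the count cannot distinguish them from cells that failed to differentiate.

The fall is therefore best read as cytotoxicity with osmotic stress, as the colleague suspects, and does not demonstrate specific inhibition. First check whether µg/mL was intended. Then repeat across roughly 10–1,000 µM, counting total nuclei and measuring viability in parallel M-CSF-only cultures, with osmotically matched mannitol for any high doses retained. Only suppression at doses that preserve the precursors would support a differentiation block.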